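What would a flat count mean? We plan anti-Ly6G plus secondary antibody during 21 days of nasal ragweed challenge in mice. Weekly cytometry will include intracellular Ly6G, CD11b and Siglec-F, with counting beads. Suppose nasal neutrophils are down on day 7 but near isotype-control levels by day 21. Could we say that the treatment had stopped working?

**Best answer:** You would be reading a net figure, in which steady components soften a change and opposing ones erase it. Neurons firing at two opposite phases of a stimulus similarly look unresponsive once their timings are averaged. If one neutrophil subset recovered or overshot while another stayed low, you could wrongly write off a lasting depletion.

Over weeks, these antibodies can reduce nasal Siglec-F+ neutrophils more consistently than Siglec-F− cells, for reasons unknown. Experience across labs is mixed, so check yours. Split the neutrophil gate using a Siglec-F fluorescence-minus-one control, and plot each subset's absolute count against controls at all three harvests. Say that depletion has ended only if both have recovered.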